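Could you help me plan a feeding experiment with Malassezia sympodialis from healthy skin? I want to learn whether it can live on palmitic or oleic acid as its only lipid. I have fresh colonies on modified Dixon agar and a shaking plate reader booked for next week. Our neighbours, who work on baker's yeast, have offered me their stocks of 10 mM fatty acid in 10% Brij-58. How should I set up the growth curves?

The detergent in those borrowed stocks could decide your result. Brij-58 works for Saccharomyces cerevisiae fatty acid synthase mutants, yet lipid-starved M. furfur and M. pachydermatis do not grow in it, even with 1 mM palmitic or oleic acid. Both grow efficiently on those acids in 1% Tergitol NP-40. That knowledge rests on one strain of each species, so begin by comparing carriers for yours.

1. Suspend colonies in water without Tween, which would feed the cells.
2. Shake about 5 million cells per ml for three days at 33°C in minimal medium lacking lipid and detergent. Otherwise, leftover lipid may produce misleading weak growth.
3. Make 10 mM stocks of each acid in 10% Tergitol NP-40, which is a different product from Nonidet P-40. Warm to dissolve, filter, and rewarm the palmitic acid before pipetting.
4. Lay out replicate wells for each carrier alone, with palmitic acid, and with oleic acid. Each receives 120 µl minimal medium, 15 µl tenfold stock and 15 µl starved cells. Give every mixture a cell-free blank.
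5. Return some starved cells to Dixon medium to check survival. The other two species resume growth in about a day, although yours may differ. Also include 2 g/l ox bile with Tergitol, which should outperform single acids.
6. Shake at 33°C, record OD600 hourly for 72 hours, and subtract the matching blanks.
7. Examine the wells microscopically, since palmitic acid aggregates can pass for growth.

If an acid supports growth in Tergitol while Tergitol alone stays clear, your isolate can use it, whatever happens in Brij. If the Dixon culture fails, sort out survival before interpreting anything. If only the Dixon and bile cultures grow, leave the question open, because this species may need another carrier or a mixture of lipids.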